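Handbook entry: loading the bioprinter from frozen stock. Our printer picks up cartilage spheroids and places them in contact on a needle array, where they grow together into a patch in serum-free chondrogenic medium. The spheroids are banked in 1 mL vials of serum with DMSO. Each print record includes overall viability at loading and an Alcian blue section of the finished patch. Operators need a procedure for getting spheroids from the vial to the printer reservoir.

Thawing straight into serum-free medium can kill surface cells, leaving persistent glycosaminoglycan-poor seams despite good overall viability. Abrupt protein loss is the suspected, unproven cause. Use warm solutions.

1. Thaw at 37 °C and wash each vial's contents in 10 mL of DMSO-free medium with 90% serum, so DMSO leaves while protein stays high.
2. Soak in 50%, then 10% serum, five minutes each, so protein falls gradually.
3. Wash and load in serum-free medium.
4. Check spare spheroids by confocal live/dead imaging, because their surfaces become the patch's joints.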